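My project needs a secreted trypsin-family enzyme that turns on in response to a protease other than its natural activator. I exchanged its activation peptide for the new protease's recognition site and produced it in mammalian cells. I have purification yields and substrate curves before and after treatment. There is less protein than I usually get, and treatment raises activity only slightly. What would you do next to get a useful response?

I would keep your recognition site for now and insert trypsinogen's acidic, enterokinase-cleavable propeptide in front of it. A straight exchange assumes that the propeptide only keeps the enzyme off, but this region can also govern how much usable zymogen you get. Without the acidic segment, activity may be severalfold lower or undetectable even with a good site.

The order should be signal peptide, acidic propeptide, your site, and mature enzyme, with any tag last. Cleavage has to leave the authentic mature N-terminus.

Produce versions with and without the segment side by side, and compare both yield and activity per milligram. Experience is limited to trypsin and granzyme B, so treat this as a starting design.

Follow treated and untreated samples to a plateau, allowing anywhere from hours to a day. Their Vmax ratio is your signal window. Use an immunoblot to show that the propeptide leaves, and N-terminal sequencing to show where the cut falls.

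Before using real samples, check for other activating proteases and for serum inhibition. The design is unsuitable wherever enterokinase is present.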